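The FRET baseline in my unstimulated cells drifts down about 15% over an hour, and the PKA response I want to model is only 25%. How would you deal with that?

I'd reduce the drift at the microscope first, then include what remains in the model, constrained by vehicle controls. A 25% response is workable if the drift is reproducible.

For a quick diagnosis, image some unstimulated fields at your usual rate and others in the same dish only at the start and end. Drift that scales with exposure is caused by the light. Plot donor and acceptor intensities separately too, and consider these causes in order:

1. Photobleaching is likeliest, especially with a YFP acceptor, which usually fades faster than the donor. Cut the total dose three- to fivefold using dimmer excitation, 2 by 2 binning and frames every 30 to 60 seconds, sampling faster only around the rise.
2. The cells or medium may still be settling if both sets of fields drift equally. YFP is sensitive to pH, and a medium change can disturb basal PKA activity. Equilibrate on the warm stage for 20 to 30 minutes, limit evaporation, and use controlled CO2 or bicarbonate-free medium with 20 mM HEPES.
3. Background or focus may be changing, particularly if dim cells drift most. Subtract background per channel and frame before taking ratios, and use a focus lock.

For the fit, record ten minutes of baseline and normalize each cell to it. Describe the measured ratio as your model's predicted ratio multiplied by a drift term, either a line or a single exponential. Fit stimulated and same-day vehicle cells together with shared drift parameters, so that the correction's uncertainty carries into your rates. This also works for existing recordings with matched controls. Avoid estimating drift from the stimulated trace's tail, because you would remove real adaptation.

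If the drift persists, run the nonphosphorylatable sensor mutant to distinguish an artifact from falling PKA activity. End each experiment with 25 to 50 µM forskolin plus 100 µM IBMX and compare with a fresh dish, since bleaching can also shrink the sensor's range, which baseline correction won't fully restore.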